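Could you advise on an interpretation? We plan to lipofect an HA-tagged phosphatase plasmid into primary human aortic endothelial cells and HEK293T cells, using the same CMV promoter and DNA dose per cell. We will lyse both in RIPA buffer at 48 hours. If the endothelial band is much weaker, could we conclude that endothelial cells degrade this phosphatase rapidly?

You could not. Both cultures undergo the same preparation, but they needn't react to it equally, and a reaction to handling can pass for a natural property. Moving cultured astrocytes into serum-free saline, for instance, boosts calcium signals in one genotype only, probably through lipoprotein loss, and so distorts the comparison between genotypes.

Your provocation is the plasmid. HEK293T cells express plasmids readily, whereas primary endothelial cells probably detect the DNA through cGAS–STING and suppress the transgene. Their band will tend to be weak even for a stable protein, and you might chase a degradation pathway that isn't there.

Their expression appears limited by this sensing as well as by delivery. Use only 2.5 µg DNA per million endothelial cells, and add the TBK1/IKKε inhibitor MRT67307 at 5 µM immediately before the complexes. Complete medium is fine. Rinse after 4 hours and add fresh inhibitor, since those first hours of treatment alone are ineffective. Expect about four to five times more protein. Remove the drug at 24 hours, and begin a direct measurement of the phosphatase's decay at 48.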